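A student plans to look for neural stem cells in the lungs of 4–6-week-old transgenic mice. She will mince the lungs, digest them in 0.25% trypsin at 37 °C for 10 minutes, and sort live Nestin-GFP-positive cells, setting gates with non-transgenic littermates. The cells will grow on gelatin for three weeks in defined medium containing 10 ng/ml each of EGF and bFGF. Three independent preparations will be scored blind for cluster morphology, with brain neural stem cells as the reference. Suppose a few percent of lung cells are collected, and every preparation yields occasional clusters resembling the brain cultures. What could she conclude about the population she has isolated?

The telling detail is the yield. A few percent of lung cells is far more than a rare neural stem cell population would plausibly supply, which raises the question of what else the reporter labels. Nestin is not exclusive to neural stem cells. Depending on the transgene, Nestin-GFP can mark endothelial cells, pericytes, mesenchymal stromal cells and peripheral glia. The lung is rich in vascular and stromal cells, so these could account for essentially the whole sorted fraction.

Nothing later in the design removes that problem. Non-transgenic littermates establish that the fluorescence is real, but say nothing about cell identity. EGF and bFGF also support non-neural progenitors, and mesenchymal cells can form rounded clusters in defined medium. Blind scoring and three preparations make the observation reliable, but the same non-neural cells would be collected each time. Occasional clusters are therefore quite plausible even if the lung contains no neural stem cells.

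She can conclude that she has isolated a Nestin-GFP-positive lung population, probably mixed and largely non-neural, in which some cells reproducibly form clusters resembling brain cultures. A rare neural subset remains possible but is not demonstrated. To test for one, she should exclude CD31-, CD45- and EpCAM-positive cells, compare neural markers such as Sox1 and Pax6 with stromal and glial markers, and show that single-cell clones both self-renew and generate neurons and glia.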